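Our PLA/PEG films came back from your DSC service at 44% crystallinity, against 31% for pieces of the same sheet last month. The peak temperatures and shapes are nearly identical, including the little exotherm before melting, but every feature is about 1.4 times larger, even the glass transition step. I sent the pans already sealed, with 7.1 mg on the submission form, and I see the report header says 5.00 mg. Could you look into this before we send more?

The mass in the report header almost certainly explains it. Your 7.1 mg divided by 5.00 mg is 1.42, and 44% divided by 1.42 is 31%, exactly last month's result. Heat flow is divided by the entered mass, so too small a value enlarges every feature equally without moving any temperatures. A real rise in crystallinity would normally shrink the glass transition step, because less amorphous material remains.

It looks as though a default or previous value was left in at our end, and I'm sorry about that. We'll check the run file against your form, enter the correct mass and reissue the report. No rerun should be needed. Meanwhile, you can multiply the normalized heat flows, enthalpies, heat capacity step and crystallinity by 0.704. The temperatures stand as reported. We'll also check every pan in the submission, since each needs its own correction.

Please confirm that 7.1 mg was the film alone, as we can't weigh it separately in a sealed pan. If the file turns out to have used 7.1 mg and only the header is wrong, we'll check the heat flow calibration with indium and run a fresh piece, although such a large drift is unlikely.

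There's no need to hold back the next batch. Send each pan in its own labelled tube, with the sample mass and total sealed mass to 0.01 mg if you can, plus a spare offcut. Include the PEG fraction too, so that crystallinity is always calculated on the same basis.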